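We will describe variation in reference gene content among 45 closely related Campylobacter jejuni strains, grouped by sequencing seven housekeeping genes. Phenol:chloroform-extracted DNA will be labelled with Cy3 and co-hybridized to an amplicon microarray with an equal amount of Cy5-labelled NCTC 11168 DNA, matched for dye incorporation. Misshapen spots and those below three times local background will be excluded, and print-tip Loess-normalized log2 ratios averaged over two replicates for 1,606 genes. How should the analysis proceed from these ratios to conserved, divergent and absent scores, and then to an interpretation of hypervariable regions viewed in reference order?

A log2 test/reference ratio near zero will indicate a conserved gene, a moderately negative ratio a divergent one, and a strongly negative ratio a probably absent one. Rough starting cutoffs are −1 and −3, to be refined against the ratio distributions and applied to every strain. The background filter will use the reference channel, since a weak test signal is itself informative, and excluded spots will be scored as missing data.

Loess normalization could distort these calls if variable genes dominated a print-tip group, because it assumes that most spots are unchanged. However, roughly four fifths of the reference genes are shared across C. jejuni, and any one strain differs at only some of the remainder. Conserved genes should therefore anchor a robust fit.

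The scores can thus be plotted in NCTC 11168 order, with runs of adjacent genes that vary among strains read as hypervariable regions. We expect these to include the lipooligosaccharide, capsule, flagellar modification and restriction-modification loci. An absent block will mean that the reference genes are missing, replaced or too divergent to hybridize.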